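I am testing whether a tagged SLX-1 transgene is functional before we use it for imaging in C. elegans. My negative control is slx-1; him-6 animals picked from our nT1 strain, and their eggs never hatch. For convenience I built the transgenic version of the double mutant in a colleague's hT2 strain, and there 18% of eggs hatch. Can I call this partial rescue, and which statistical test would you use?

No test can establish rescue from that comparison, because the parental balancer changed along with the transgene. Even without a transgene, slx-1; him-6 homozygotes from hT2 stocks yield about 15–20% viable progeny, while those from nT1 stocks yield none. Your 18% could mean that the construct does nothing.

Make matched slx-1/hT2; him-6 strains with and without the transgene, using mutations outcrossed at least four times, and freeze them early. From each, pick first-generation L4s lacking the hT2 marker and score hatched eggs over eggs laid, treating mothers as replicates. Include him-6 alone. Full rescue should approach its viability of roughly 43%, and partial rescue must exceed the matched hT2 control.

The reason for the balancer difference is unknown, and strain background could contribute, so verify your control. See whether it propagates for several generations without a balancer, genotype the survivors, and repeat with another slx-1 allele. Report the old zero as a result from the nT1 stock, without describing the genotype as completely lethal.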